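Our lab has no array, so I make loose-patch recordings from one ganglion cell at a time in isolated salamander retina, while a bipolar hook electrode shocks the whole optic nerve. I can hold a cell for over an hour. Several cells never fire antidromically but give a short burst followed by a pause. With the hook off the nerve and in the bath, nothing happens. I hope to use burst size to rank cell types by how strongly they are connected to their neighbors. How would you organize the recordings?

Hold off on the ranking. Although you record one cell, you still stimulate the entire nerve, which may transiently change that cell's excitability. This could happen without an antidromic spike and would also disappear when you move the hook. Spend your long recordings testing the burst and the pause individually.

1. Accept cells whose resting rate exceeds 1 Hz. Collect 100–200 sweeps in darkness, with 1–1.5 seconds between shocks, and examine the raw sweeps for antidromic spikes near 5 ms.

2. Calculate rates between boundaries at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Test each against the 320 ms prestimulus period with a Bonferroni-corrected bootstrap over sweeps.

3. Keep the cell, wash in 100 µM meclofenamic acid, and repeat. Give this priority over adding more cells. Blocking gap junctions typically eliminates the pause and leaves the burst. The lost pause confirms drug action, and a burst that outlasts it should not be scored as coupling. If both persist, check drug delivery before concluding anything.

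4. In separate recordings, use 100 µM picrotoxin plus 1 µM strychnine. A pause that needs both inhibition and gap junctions points to coupled amacrine cells and is your better indicator of circuit feedback.

5. Substitute potassium for sodium to reach 13 mM, verifying that the share of antidromic cells holds steady. Bursting in more cells would fit an excitability effect, but only loosely, because potassium also acts on the circuit and changes who passes your rate cutoff.

6. Should you present flicker, relate spike probability to the filtered stimulus with a sigmoid at each delay, fixing neither asymptote. Expect the burst to lift the bottom, reflecting nonspecific spikes, and the pause to depress the top, reflecting lower gain.

Describe resistant bursts as possibly intrinsic. The evidence is modest and not specific to cells without antidromic spikes, so examine yours as their own group. Residual coupling, chemical excitation and efferents remain alternatives.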